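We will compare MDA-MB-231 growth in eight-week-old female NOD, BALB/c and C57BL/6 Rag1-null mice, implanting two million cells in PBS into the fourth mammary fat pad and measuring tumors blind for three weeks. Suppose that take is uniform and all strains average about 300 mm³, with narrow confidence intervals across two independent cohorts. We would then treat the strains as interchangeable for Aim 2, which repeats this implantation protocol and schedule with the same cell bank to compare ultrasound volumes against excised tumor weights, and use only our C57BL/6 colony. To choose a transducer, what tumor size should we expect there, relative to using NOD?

What would I expect without your comparison? I'd guess that NOD tumors would be somewhat larger. NOD mice have weaker NK function and lack complement C5. Their SIRP alpha also binds human CD47 well, which restrains macrophages. C57BL/6 Rag1-null mice keep stronger innate defenses against human cells.

Could those defenses shrink the tumors in Aim 2? They would have had the same chance in your first experiment. Yet you stipulate uniform take and matching volumes, measured blind, with narrow intervals in two cohorts. That outweighs my general expectation. Two million cells in a fat pad may simply be enough to overcome the difference.

Is there a change that could uncover it? A smaller inoculum, longer follow-up or a metastasis endpoint might. Aim 2 keeps the cell bank, protocol and schedule, and it still measures the primary tumor. So you are predicting within conditions already tested.

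What about the change in measurement? If the first volumes came from calipers, ultrasound may read somewhat lower because it excludes skin and fat. I see little reason for that to differ by strain. Pigmented skin matters for optical imaging, but hardly for ultrasound once the hair is removed.

I would confidently expect about 300 mm³ at three weeks in your C57BL/6 colony, essentially the same as in NOD. That is a sphere about 8 mm across, or perhaps 10 to 11 mm long if elongated. Go ahead with that colony. A linear probe around 25 to 40 MHz, covering roughly 15 mm in width and 12 mm in depth, should suit.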